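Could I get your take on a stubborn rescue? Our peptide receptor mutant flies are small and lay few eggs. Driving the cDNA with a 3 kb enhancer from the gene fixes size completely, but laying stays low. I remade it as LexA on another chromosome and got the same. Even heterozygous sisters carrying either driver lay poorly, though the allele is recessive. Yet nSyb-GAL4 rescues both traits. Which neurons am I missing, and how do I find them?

You probably aren't missing any. Heterozygotes should lay normally, so the drivers themselves seem to suppress laying, masking its rescue while sparing size. Two insertions behaving alike implicate something shared, particularly the 3 kb fragment, which nSyb-GAL4 lacks.

1. Count eggs from each driver in wild type without the cDNA, alongside noncarrier sisters. If laying is normal, suspect cDNA misexpression (reduce the dose) or, if the affected sisters lacked cDNA, interference with their remaining good allele.
2. If laying drops, compare fragment-only and enhancerless driver constructs at one landing site. A fragment-only defect might reflect sequestered transcription factors or an interfering transcript (both unproven), so check its annotation and try trimming it. If neither reproduces the defect, suspect activator toxicity in those cells and weaken the driver.

Meanwhile, map with a Trojan GAL4 or, preferably, sparse unrelated drivers overlapping your neurons, testing each alone first. Full rescue, plus knockdown that reduces laying, points to that driver's receptor-expressing cells. Keep the fragment out of these crosses, including intersections.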